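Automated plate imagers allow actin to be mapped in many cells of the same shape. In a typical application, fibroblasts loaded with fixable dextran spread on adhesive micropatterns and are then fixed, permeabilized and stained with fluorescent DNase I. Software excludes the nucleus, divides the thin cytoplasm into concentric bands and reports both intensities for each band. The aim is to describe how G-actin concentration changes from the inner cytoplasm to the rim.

Averaging many cells cannot remove a bias they share. DNase I/dextran includes probe bound to mitochondria and filament pointed ends, both unevenly distributed. Reserve sister wells for detergent extraction while alive, with filaments stabilized, followed by washing, fixation and identical staining. For every band, divide mean DNase I in extracted wells by that in conventionally fixed wells, without dextran normalization. Report this fraction beside the profile. A higher inner fraction suggests that rim enrichment is understated, whereas a higher outer fraction means it could be spurious. The direction must be established for each cell type.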